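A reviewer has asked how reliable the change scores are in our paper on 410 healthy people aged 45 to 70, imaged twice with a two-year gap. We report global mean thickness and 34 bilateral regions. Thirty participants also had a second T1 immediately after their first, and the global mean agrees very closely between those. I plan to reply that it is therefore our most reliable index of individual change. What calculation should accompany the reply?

Start by finding out how much people truly differ in their rate of change, for the global mean and for every region. Close agreement between repeats says nothing about this. The averaging that makes the mean precise also strips out regional differences in thinning, by a roughly similar proportion. Its reliability for change is therefore likely to be ordinary, or modestly better than ordinary.

Your own change scores cannot supply that quantity, because two-year slope variance is mostly noise. Borrow several age-matched cohorts followed for over four years with four or more scans each. Use longitudinal processing on their images and yours. Regress out nonlinear age trends, sex and scanner, fit personal slopes in percent per year, and call their variance S. Mention that residual noise inflates S by around a tenth, while selective dropout pulls it down.

Next, replace your immediate repeats. Scans from one sitting share head position and physiological state, so they miss some of the error that separates real visits. Use retest datasets with gaps of days to weeks, and set E to half the variance of the paired percentage differences.

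Then tabulate S, E and S/(S + E/T) for each measure. T is the summed squared distance of the scan times from their average, so yours is 1 + 1 = 2. The table will show whether a measure owes its position to wide true variation or to small error.

Rebuild the table with different sources for both components, since an ordering from one dataset often fails to recur in another. In the borrowed cohorts, also compare E/T for their schedules with the squared standard errors of the slopes. Your two visits do not allow that check.

Prepare to tell the reviewer that reliability is low throughout, plausibly under a quarter, especially below age sixty. Substantial improvement will need longer follow-up.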